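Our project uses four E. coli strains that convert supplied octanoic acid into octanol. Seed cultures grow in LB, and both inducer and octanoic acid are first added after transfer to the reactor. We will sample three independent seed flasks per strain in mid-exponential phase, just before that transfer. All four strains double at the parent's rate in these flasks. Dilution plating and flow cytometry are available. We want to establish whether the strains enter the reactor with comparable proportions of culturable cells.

**Choice of reading time.** Bacteria harmed by their own product may resume growth after long delays that vary by strain. Their plates must be followed, often for about five days, until counts stop increasing, or slow recovery will be scored as death. Our samples are taken before the cells receive inducer or substrate. They have made no octanol and are growing normally, so we will use a single overnight count.

**Measurements and calculations.**

1. We will prepare tenfold dilutions from each seed flask and from three parent cultures grown alongside them.
2. We will spread 0.1 mL of each of three neighboring dilutions on duplicate nonselective LB plates. Plates receiving only diluent will serve as contamination checks.
3. We will measure total cells/mL in the same samples by flow cytometry at the time of plating.
4. After overnight incubation at 37°C, we will count the dilution giving roughly 30–300 colonies per plate and average its duplicates. The plates can then be discarded.
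5. We will calculate CFU/mL as mean colonies / (0.1 mL × dilution), entering the dilution as a fraction.
6. We will divide CFU/mL by total cells/mL to obtain one culturable fraction per flask.

**Quality checks.** Blanks should be clear, and the parent should yield close to one CFU per cell. If either check fails, we will examine the diluent, pipetting, agar and cytometer calibration before repeating the affected measurements.

**Comparison and reporting.** The flask will be the unit of replication. We will show individual fractions, strain means, and each strain's difference from the parent with a 95% confidence interval. Wide intervals will be described as inconclusive. The conclusions will apply to cells entering the reactor and will make no claim about survival once octanol production begins.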